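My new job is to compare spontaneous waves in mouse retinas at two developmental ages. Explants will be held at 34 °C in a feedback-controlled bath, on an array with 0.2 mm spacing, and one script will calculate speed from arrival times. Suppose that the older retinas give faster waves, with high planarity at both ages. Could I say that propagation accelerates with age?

Temperature is the obvious worry, but the bath holds it constant.

However, age could alter a second input to my calculation, and a score can't tell me which input raised it. Scores for antibody coating of bacteria can track unequal sequencing depth even after reads are equalised, possibly through earlier losses of rare variants.

Here that input might be raggedness between electrodes. If older retinas have more of it, I could mistake shape for acceleration. In cortex, coarse sampling makes complex waves appear faster and more planar, probably through gradient cancellation, and can flip a ranking despite identical processing. For retina that is just a suspicion, but my planarity values couldn't dismiss it.

I could claim only higher apparent speed at 0.2 mm. To go further, I'll image both ages at much finer resolution, downsample by stages to 0.2 mm, redetect waves at each stage, and see whether the older retinas keep their lead as spacing shrinks.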